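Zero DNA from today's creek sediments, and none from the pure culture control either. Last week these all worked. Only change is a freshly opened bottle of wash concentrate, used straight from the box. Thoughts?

The wash concentrate almost certainly needs ethanol added. Without it, the wash strips DNA off the column and into the waste, which explains why the pure culture failed too.

Add the volume of 96 to 100% ethanol printed on the label, using a non-denatured grade, and confirm that the label doesn't specify isopropanol instead. Because you've already used some concentrate, scale the addition to what remains, or make up a fresh bottle. Mix well, then tick and date the cap.

Run the pure culture alone before committing more sediment. If the yield is back, re-extract today's samples. If it isn't, or someone had already added the ethanol, compare that bottle with last week's wash or another lot, and measure one of last week's extracts to make sure your assay is reading properly.

Today's DNA is probably gone unless you kept the wash flow-through. If you did and the samples are irreplaceable, try adding a tenth volume of 3 M sodium acetate, some glycogen and 2.5 volumes of ethanol. Chill, spin at full speed for 20 to 30 minutes, rinse with 70% ethanol and resuspend. Any leftover lysate can simply go through binding onto a new column. Meanwhile, freeze the remaining sediment so that the community doesn't shift before the repeat.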